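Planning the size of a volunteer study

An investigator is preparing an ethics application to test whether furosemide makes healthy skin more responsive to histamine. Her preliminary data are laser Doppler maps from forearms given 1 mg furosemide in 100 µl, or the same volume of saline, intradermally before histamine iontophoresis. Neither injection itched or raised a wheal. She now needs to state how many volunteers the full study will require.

The effect she needs for the calculation has not yet been measured. The difference between her two arms includes whatever flare furosemide produces unaided, and a lack of itch or wheal does not exclude one. A 100 µl saline injection typically raises perfusion over about 3 cm², and 1 mg furosemide adds 3–4 cm². A study powered on her present contrast could succeed even if histamine responsiveness were unchanged.

She should therefore extend the pilot.

1. Give every volunteer four conditions: drug alone, saline alone, and each followed by histamine. Pair drug and saline on opposite arms, with equal volumes and delays. If possible, add 0.1 mg alone to see whether the drug's flare grows with dose.
2. Image about 25 cm² before injection and once a minute for ten minutes afterwards. Scan the unchallenged sites at the times of the histamine readings too.
3. For each site, set a threshold at the mean of its baseline pixels plus two standard deviations.
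4. Count the contiguous pixels above threshold around the injection, and multiply by the area of one pixel.
5. Follow drug alone minus saline alone over time in each person. Then, at a prespecified time, calculate I = (drug with histamine − saline with histamine) − (drug alone − saline alone).
6. Take the standard deviation, s, of the individual values of I, and choose the smallest interaction worth detecting, d. For 80% power at a two-sided 5% level, recruit approximately 8(s/d)² + 2 volunteers.

The application should acknowledge that overlapping areas need not sum linearly, so I is an imperfect measure of sensitisation. It should also note that the evidence for furosemide's own flare is slim and varies between laboratories. Her drug-only sites will show whether it occurs under her conditions.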